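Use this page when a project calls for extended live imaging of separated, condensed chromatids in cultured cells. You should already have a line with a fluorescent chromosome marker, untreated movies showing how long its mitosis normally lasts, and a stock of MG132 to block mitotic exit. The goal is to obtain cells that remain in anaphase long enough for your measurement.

1. Match the timing to your cells, because the drug's lag varies. For U2OS or RPE1, give 20 µM at anaphase onset or 1–2 minutes beforehand.
2. For Drosophila S2, mark numerous metaphases and give 20 µM straight away. Waiting for separation lets cells exit before the drug works.
3. Image every position and retain S2 cells that begin anaphase about 30–60 minutes after dosing. Earlier ones generally escape, and the remainder usually stall in metaphase.
4. Plot fate against time from dosing to onset on your first run, because the S2 window is provisional and other lines may differ.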